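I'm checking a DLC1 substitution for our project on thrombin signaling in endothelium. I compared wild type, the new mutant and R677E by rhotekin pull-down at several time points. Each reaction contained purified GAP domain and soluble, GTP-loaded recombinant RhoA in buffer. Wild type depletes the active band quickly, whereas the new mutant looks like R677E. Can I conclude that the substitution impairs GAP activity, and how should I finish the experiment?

Yes, that is the right reading, provided the proteins are of comparable quality. An unchanged pull-down can deceive in intact endothelial cells, where DLC1 may inhibit Rho at the basal membrane without reducing the total. Your reactions contain purified proteins in one mixed solution. There is no separate pool to overlook, so carry on with the pull-down.

1. Match the GAP concentrations and start all reactions from one batch of loaded RhoA.
2. Include a reaction without GAP to measure intrinsic hydrolysis.
3. Keep sampling and bead incubation times identical, because hydrolysis can continue during capture.
4. Quantify unsaturated bands, divide bound RhoA by input, and plot the fraction of the starting signal remaining over time.
5. Repeat with independent protein preparations, and check that the mutant is folded and has not aggregated.
6. Try higher mutant concentrations to reveal any residual activity.

If the mutant consistently removes RhoA-GTP more slowly than wild type, report that the substitution impairs the activity of the isolated GAP domain in vitro.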